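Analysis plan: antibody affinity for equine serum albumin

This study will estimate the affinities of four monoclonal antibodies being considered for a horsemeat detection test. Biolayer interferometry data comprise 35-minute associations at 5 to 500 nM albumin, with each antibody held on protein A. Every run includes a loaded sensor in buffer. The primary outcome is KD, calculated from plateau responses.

Accept each antibody's plateaus only after covalent immobilization reproduces its curve shapes and constants. Antigen can speed an antibody's release from protein A, offsetting binding and imitating equilibrium. A buffer reference, however stable, misses this loss.

We will also follow equivalently loaded sensors in 500 nM albumin, irrelevant protein and buffer for two hours, with albumin on an irrelevant antibody as a further control. Raw declines exceeding the reference's only for the matching pair will indicate release. Affected antibodies will be reported solely from covalent measurements on amine-reactive sensors.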